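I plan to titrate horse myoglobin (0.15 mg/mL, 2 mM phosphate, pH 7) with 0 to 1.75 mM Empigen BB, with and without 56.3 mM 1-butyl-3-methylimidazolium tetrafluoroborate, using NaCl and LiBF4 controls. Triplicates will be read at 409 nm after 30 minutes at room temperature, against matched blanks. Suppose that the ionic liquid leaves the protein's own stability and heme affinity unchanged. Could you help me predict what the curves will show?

Your signal mainly reports heme leaving its native pocket, which weakens and broadens the Soret band. With about 9 µM myoglobin, you should start near an absorbance of 1.4 to 1.6 in a 1 cm cell. If protein stability and heme affinity are unchanged, a shifted curve would need a change in the detergent or the solution.

The obvious candidate is micelle formation. Your range ends near Empigen's critical micelle concentration, roughly 1.5 to 2 mM, and micelles can take up released heme. However, Empigen is zwitterionic at pH 7, so there is little headgroup repulsion for salt to screen, and 56 mM is weak for salting out. Tetrafluoroborate can associate with betaine headgroups, but the butyl cation is a poor cosurfactant at this concentration. A large separation would require the critical concentration to move by several tens of percent, whereas I would expect a smaller change. Your LiBF4 control would reveal an anion effect.

Tetrafluoroborate can also hydrolyse to acid and fluoride, and 2 mM phosphate offers little protection. A fall towards pH 6 would encourage heme loss. Hydrolysis is slow in neutral solution at room temperature, though, so this is mainly a concern with aged or acidic stocks. Fresh solutions and a check of the final pH should be sufficient for a 30-minute incubation.

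I expect similar, largely overlapping curves for buffer, ionic liquid, NaCl and LiBF4. Each should show a plateau at low detergent, followed by a sigmoidal fall in A409, probably centred at roughly 1 to 1.5 mM. Absorbance will remain above zero because released heme still absorbs, and the lower plateau may be incomplete at 1.75 mM. Any small displacement would most likely be towards lower detergent in both tetrafluoroborate series, and would not by itself indicate a destabilised protein.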